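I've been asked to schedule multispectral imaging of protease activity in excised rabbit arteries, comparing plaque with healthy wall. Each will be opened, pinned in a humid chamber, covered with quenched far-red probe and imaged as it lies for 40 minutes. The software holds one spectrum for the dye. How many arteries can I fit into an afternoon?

Drying is the obvious worry, but the chamber covers that. What bothers me is that unreacted reagent stays in view. Anything shining in the measurement channel gets credited to the target, just as some flavonols, probably by lingering and fluorescing in host cells, pass for surviving fluorescent parasites. Intact probe glows too. If it gradually collects beside raised plaques, I could report active margins that are only puddles.

Intact and activated probe can have different spectra, though I know this only for one Cy5 probe. So my first slot goes to references: autofluorescence before application, probe on spare skin immediately after, and plaque at peak activation. I'll subtract the matching autofluorescence from both probe spectra. If their shapes differ beyond replicate scatter, I'll unmix intact probe separately. Otherwise I'll use one spectrum, baseline subtraction and an inhibitor control. At about an hour each, I'll book that pilot and three arteries.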